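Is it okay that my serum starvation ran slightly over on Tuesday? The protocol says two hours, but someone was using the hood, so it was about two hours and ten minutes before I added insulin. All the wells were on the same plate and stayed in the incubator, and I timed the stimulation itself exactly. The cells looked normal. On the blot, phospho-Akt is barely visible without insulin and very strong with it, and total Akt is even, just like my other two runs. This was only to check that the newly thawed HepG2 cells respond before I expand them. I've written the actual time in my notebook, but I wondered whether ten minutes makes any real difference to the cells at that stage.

Yes, that's fine. Ten extra minutes makes no meaningful difference at that stage. Starvation just lets serum-driven signaling settle, and HepG2 cells are routinely starved for anything from a couple of hours to overnight. The timing that matters is the insulin stimulation, which you kept exact.

Your blot also answers the question you were asking. Low basal phospho-Akt, a strong insulin response and even total Akt, all matching your other two runs, show that the thawed cells respond properly. Noting the actual time was all you needed to do, so go ahead and expand them, and freeze a few vials while the passage number is low.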